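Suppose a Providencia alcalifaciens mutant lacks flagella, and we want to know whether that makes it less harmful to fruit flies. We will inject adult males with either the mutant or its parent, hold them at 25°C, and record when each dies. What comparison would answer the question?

Most people would try one fully lethal dose. But survival is a function S(t, d) of time and dose, so that measures the difference D(t, d) = S_mutant(t, d) − S_parent(t, d) at only one d. In this system, a mutant can have D near zero at about 30 colony-forming units and positive at about 10. The first value therefore cannot establish the second, and neither can another mutant's result. The subtraction also requires equal d, meaning equal live cells. So test the flagellar mutant at both doses, match counts by plating, and go lower if no parent-infected flies survive.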